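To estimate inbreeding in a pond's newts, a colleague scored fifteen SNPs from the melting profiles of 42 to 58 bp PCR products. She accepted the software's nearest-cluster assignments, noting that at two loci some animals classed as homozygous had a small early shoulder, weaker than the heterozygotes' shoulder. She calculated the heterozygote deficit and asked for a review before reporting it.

Those weak shoulders may mark a second kind of heterozygote. A variant under either primer, even its 5' end, can suppress one allele and push the curve toward the matched allele's homozygote, imitating inbreeding.

Retest those newts and suspend calls that stay odd. At both loci, sequence about 500 bp using outer primers from a weak-shouldered animal, a clear heterozygote and a homozygote. This check matters because 5' effects are not well established. Discard assays with variable primer sites, substitute validated markers, and only then recalculate the deficit.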